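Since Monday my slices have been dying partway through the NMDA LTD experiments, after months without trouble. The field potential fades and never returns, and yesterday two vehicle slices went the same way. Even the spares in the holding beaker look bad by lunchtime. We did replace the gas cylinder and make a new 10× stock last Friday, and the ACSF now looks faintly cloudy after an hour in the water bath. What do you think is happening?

My best bet is that your ACSF is going alkaline from too little CO2, precipitating calcium and killing the slices. The dying spares and vehicle slices clear the NMDA.

1. The gas is the likeliest cause. Check that the label says 95% O2/5% CO2, since pure oxygen bubbles just as convincingly. Look for leaks or poor flow after the changeover, and try a cylinder that works for someone else.
2. The stock may be wrong, through excess bicarbonate or phosphate, or the wrong salt, such as carbonate for bicarbonate. Remake it, leaving out calcium and magnesium, and add those to the 1× solution after 15 minutes of bubbling.

To separate them, bubble your ACSF and a neighbour's working ACSF on both your cylinder and theirs for 20 minutes at recording temperature. Measure pH immediately, expecting 7.3 to 7.4, then watch for clouding over an hour. Trouble that follows your cylinder is the gas, and trouble that follows your solution is the stock. Check osmolarity against your usual value too.

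If both pass, remake everything with fresh water and clean the beakers and tubing. Either way, discard cloudy ACSF, flush deposits from the lines with dilute acid and plenty of water, and set aside this week's data. Restart NMDA once a vehicle slice stays stable for a full experiment.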